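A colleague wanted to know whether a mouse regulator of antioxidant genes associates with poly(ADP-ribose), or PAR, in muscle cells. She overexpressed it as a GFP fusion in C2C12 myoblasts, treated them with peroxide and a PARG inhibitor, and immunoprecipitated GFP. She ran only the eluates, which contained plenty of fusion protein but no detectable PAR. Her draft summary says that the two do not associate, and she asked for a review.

Her bait regulates antioxidant genes, so overexpressing it could prevent PAR from forming. Excess CHD6 strongly suppresses peroxide-induced PAR even with PARG inhibited, although her protein remains untested. She should first blot total PAR in fusion and GFP-only cells after one hour in 5 µM PARG inhibitor, with and without 1 mM peroxide. If induction survives, immunoprecipitation remains reasonable. If it collapses, she should incubate extracts with biotin-PAR on streptavidin beads and blot the captured material for GFP, using biotin-only beads, GFP alone and a known PAR binder as controls.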